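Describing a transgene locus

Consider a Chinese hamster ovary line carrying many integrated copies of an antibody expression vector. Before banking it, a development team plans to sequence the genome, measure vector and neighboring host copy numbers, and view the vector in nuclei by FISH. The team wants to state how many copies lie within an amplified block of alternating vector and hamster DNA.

Such data come from pooled, fragmented DNA and compact nuclei, so they reveal little about long-range arrangement. In HPV16-positive W12 subclones, virus-only arrays coexist with virus-host arrays, and one breakpoint pair, one focus and matching copy numbers cannot exclude this. Whether this hamster line behaves similarly needs checking.

Identify arrangements by fiber-FISH, scoring every vector-positive fiber without treating counts as shares. Then probe a Southern blot with full-length vector, using a single-cutter that separates junction fragments from vector-length ones. Credit the alternating block with only its junction bands' fraction of the total signal.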